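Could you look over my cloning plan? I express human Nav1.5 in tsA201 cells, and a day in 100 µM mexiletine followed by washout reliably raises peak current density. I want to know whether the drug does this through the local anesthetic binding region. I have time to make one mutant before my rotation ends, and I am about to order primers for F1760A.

Order primers for Y1767A instead. F1760 dominates acute block, but mexiletine's overnight enhancement survives F1760A and disappears with Y1767A. Your planned mutant would probably keep responding and lead you to dismiss the whole region. A possible reason is that Y1767 turns toward a side opening of the pore in conformations adopted during trafficking, where neutral mexiletine can contact it without reaching F1760.

Transfect wild type and Y1767A in parallel, and split each transfection between drug and vehicle. After 24 hours, wash out and record in about 15 mM external sodium. Hold near −140 mV, confirming that both constructs are fully available there.

For each construct, divide treated peak current density by the vehicle value. Expect a ratio above one for wild type and near one for Y1767A. Test the construct-by-treatment interaction with cells nested within transfections, using your existing variance to choose the sample size.

A lost response supports a binding requirement without proving it, since the substitution could also change folding or gating.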